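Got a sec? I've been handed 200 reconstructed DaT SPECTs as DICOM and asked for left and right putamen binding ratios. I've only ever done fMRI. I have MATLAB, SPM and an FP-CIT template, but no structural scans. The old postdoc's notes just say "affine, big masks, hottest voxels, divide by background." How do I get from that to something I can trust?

Those notes describe a sound method. Convert the DICOMs to NIfTI, set the origin near the anterior commissure, and confirm left and right against the clinical viewer, because SPECT headers can mislead. Check that all scans share the same camera and reconstruction.

Use SPM's Old Normalise with your FP-CIT template, nonlinear iterations set to zero, 2 mm voxels and "preserve concentrations." Skip your usual fMRI smoothing of the output.

Make left and right putamen masks by dilating atlas regions by about 6 mm, keeping the caudate out. In each, average the hottest round(1250 × DET^0.6) voxels, with the mask comfortably larger than the largest count. That is 10 mL scaled for head size, because normalization leaves small heads with oversized striata and a fixed count inflates their ratios. Load each scan's sn.mat and use `DET = 1/abs(det(VF.mat*Affine/VG(1).mat))`. Expect around 1.4, larger for smaller heads.

For background, take the mean of a large occipital region. The specific binding ratio is putamen divided by background, minus one. The notes omit that subtraction, so check which convention the lab used.

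Try ten scans first, ideally ones the postdoc analyzed (using the old voxel count for that comparison), then batch the rest and inspect a mask overlay for every scan. Registration fails most often when uptake is very low, and manually reorienting before rerunning usually fixes it. Finally, compare your values with the clinical reads. Abnormal scans should have clearly lower ratios, usually lowest opposite the worse side of the body. In normal scans, check that scaling weakens the correlation with DET. Don't borrow published or old lab cutoffs, as they depend on the camera and method.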